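Mouse dura, the brain's outer covering, is left whole for its four hours of T cell stimulation. Digesting it first reportedly leaves fewer survivors to count, possibly because stressed cells cope badly with the stimulant.

Cartilage intended for protein analysis is lightly fixed before overnight digestion, because unfixed cells spend the night making stress proteins that distort the profile. Both timetables allow for cells reacting to their release.

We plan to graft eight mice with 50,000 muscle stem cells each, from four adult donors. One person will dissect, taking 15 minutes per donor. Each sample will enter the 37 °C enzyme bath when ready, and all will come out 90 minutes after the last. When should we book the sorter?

This schedule leaves live cells responding to dissociation for up to 135 minutes. As with cartilage, they will change, and as with dura, fewer may survive, leaving us with too few cells and weak grafts. We can neither fix them nor test them before release.

Digestion activates their p38 and JNK, which lowers survival and engraftment even without culture, so build the booking around a protected preparation.

1. Harvest and wash with one-tenth-strength inhibitors. Elsewhere, through collection, use the full 10 µM SB202190 and 2.5 µM SP600125.
2. Time each donor separately for two 20-minute digestions, icing released cells between them.
3. Allow 10 minutes for spinning, 10 for red cell lysis and 45 for staining, plus washes.
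4. Book the sorter for a little over two hours after the last dissection.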